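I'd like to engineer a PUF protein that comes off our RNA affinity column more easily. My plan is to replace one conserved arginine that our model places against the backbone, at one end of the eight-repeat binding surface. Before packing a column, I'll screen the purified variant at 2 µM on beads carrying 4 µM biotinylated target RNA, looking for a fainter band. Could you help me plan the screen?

Most people would make the one substitution and discard it if the band stayed strong. Yet a band close to the parent's is the first outcome I would plan for. At micromolar concentrations, the isolated UPF1 helicase domain can pull down almost normally with R843C, a mutation with strong cellular effects, probably because the channel's other contacts compensate. Not every lab gets that result, and a PUF surface could respond differently, so test yours.

Run parent and variant together in your column buffer, each with RNA-loaded and RNA-free beads, and express recovery as a fraction of input. Call the variant non-binding in that buffer only if it drops to the RNA-free level.

If the two proteins come down alike and above background, measure both dissociation constants (Kd) by biolayer interferometry. At your concentrations, weakening Kd from 5 nM to 50 nM would leave more than 95% bound before washing, so the screen could miss a useful variant. Interferometry also gives the off-rate, which bears directly on release. Keep the variant even if its band is strong, and move it to a column trial if it dissociates faster.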